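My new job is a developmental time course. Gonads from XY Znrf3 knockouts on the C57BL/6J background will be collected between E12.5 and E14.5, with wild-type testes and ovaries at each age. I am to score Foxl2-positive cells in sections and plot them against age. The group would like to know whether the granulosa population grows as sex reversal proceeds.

I should pilot Foxl2/Pax8/Sox9 RNAscope on a few mutants and controls across these ages before scoring the series. Throughout this window the knockout has an enlarged population of Pax8-expressing supporting-like cells with raised Foxl2. A climbing Foxl2 curve could therefore owe part of its rise to cells that aren't granulosa.

At each age I want one fraction: the cells I would have scored as granulosa that carry Pax8, divided by all the cells I would have scored as granulosa. Dim signal has to count, because Pax8 is lowest in the supporting-like cells that most resemble granulosa. That means first confirming that dim signal stands clear of my negative-control probe.

I won't simply delete the double-positive cells. Some could be immature granulosa cells, and losing those would also distort a time course. Since Pax8 can't settle their identity, the legend will say "marker-defined".

If they are too rare to alter the trend, I'll draw the single Foxl2 curve. If they could alter it, my first move will be to co-stain every sample and draw two curves, one with Pax8 and one without.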